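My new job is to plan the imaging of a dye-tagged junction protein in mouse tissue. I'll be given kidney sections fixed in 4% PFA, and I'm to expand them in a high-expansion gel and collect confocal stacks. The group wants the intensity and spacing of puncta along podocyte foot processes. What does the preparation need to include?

I should soften these sections strongly, using a protocol validated for kidney.

When would that be wasted effort? Lightly anchored, PFA-fixed mouse brain expands about twofold in a high-acrylamide, low-acrylate gel with no softening and no visible cracks, although labs' results differ and I would check a spare even then. But I have kidney, and a gel that swells much further. Tough tissue can distort at high expansion even after some softening, which would corrupt the spacing I'm supposed to report.

I'll image a spare first, anchor and embed it as the kidney protocol directs, and give it the entire softening treatment before expanding in water. Then I'll find the same glomeruli, compare landmark distances and look for folds or tears. Foot processes are small enough that I also need a separate check of nanoscale evenness.

Dilution will dim the images, so I'll judge dye retention from background-subtracted totals through the same tissue volume. I'm scheduling the usual kidney preparation with full softening.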